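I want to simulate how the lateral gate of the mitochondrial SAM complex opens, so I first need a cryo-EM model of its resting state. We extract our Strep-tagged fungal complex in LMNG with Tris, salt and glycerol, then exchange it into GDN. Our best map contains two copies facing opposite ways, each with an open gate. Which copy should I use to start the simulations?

Use neither yet. Inverted copies suggest pairing in detergent through exposed barrel strands, which may hold the gates open.

Purify again with 200 mM arginine in the solubilization, wash and elution buffers, rechecking pH. Omit it during size exclusion. Compare the final concentrate with an untreated preparation on blue-native PAGE, expecting more single complexes but some remaining pairs. If arginine disappoints, screen additives for thermal stability and aggregation, then test hits from extraction onward with the same gel readout. Build your starting model from the single particles.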